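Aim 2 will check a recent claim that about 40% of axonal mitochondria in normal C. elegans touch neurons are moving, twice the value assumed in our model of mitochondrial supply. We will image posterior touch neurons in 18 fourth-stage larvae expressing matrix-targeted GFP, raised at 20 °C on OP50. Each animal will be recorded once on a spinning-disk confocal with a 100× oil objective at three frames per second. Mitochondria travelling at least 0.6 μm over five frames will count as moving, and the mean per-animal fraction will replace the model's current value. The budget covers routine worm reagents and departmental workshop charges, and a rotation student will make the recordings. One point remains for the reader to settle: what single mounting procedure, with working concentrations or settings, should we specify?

The easy choice is an agarose pad with a paralytic, but your result goes straight into the model, so the mount must leave transport alone. Azide blocks respiration and depletes the ATP that motors need, which rules it out. Levamisole is milder, but it drives sustained cholinergic activation and contracts the muscle beside these axons. It might lower motility, leaving a result near 20% ambiguous. Cooling slows the motors directly.

The workshop could make a microfluidic trap, but that also presses on the animal, and it is a lot for a rotation student to master for 18 recordings. Polystyrene nanobeads on stiff agarose hold larvae by friction using routine supplies. Pressure could stimulate touch neurons, though they respond mainly to changes in force and adapt to a steady load, so I would accept that. The coverslip restricts oxygen, and carried-over OP50 consumes it, but one clean larva on a briefly used, unsealed pad should have enough. Water would dilute the pad's salts, so M9 is the natural medium.

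That leaves the liquid the beads come in. Some commercial suspensions contain azide or surfactant, which could put a respiratory poison into a supposedly drug-free mount. Washing removes that risk cheaply. Unparalysed animals can also twitch, and a shift of just 0.6 μm could score a stationary mitochondrion as moving.

I would specify a fresh pad of 10% agarose in M9, one larva picked free of bacteria into 0.5 μl of 0.1 μm polystyrene beads at 2.5% w/v, and a gently lowered, unsealed No. 1.5 coverslip, with recording at 20 °C completed within ten minutes. Wash the beads into fresh M9 before use, and register each movie to stationary landmarks before scoring. I am fairly confident this is your least biased practical mount.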